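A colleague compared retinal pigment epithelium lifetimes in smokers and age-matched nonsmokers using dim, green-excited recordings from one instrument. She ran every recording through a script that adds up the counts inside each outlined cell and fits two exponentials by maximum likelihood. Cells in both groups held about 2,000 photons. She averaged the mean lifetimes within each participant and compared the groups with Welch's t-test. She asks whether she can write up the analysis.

The analysis can go ahead as it stands. Trouble arises when dim recordings are fitted per cell in one group and with pixel kernels in another. Cell fits tend to return longer lifetimes, perhaps because they capture the slow tail better, and that offset can pass for biology.

Here one script handled everyone, with the same estimator and similar photon counts. There is no change of method to create a group difference, and no correction is called for. She also used participants as replicates, which properly reflects variation between people. The poor repeatability of single-cell fit components does not undermine a question about participant averages, so she has no need to switch to phasors.

She should report the group difference with its confidence interval and describe the excitation, counts, and fitting procedure. Evidence on the offset is mixed across laboratories, so anyone later comparing her absolute values with kernel results should check it by fitting the same recordings both ways. Her present comparison does not depend on that.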